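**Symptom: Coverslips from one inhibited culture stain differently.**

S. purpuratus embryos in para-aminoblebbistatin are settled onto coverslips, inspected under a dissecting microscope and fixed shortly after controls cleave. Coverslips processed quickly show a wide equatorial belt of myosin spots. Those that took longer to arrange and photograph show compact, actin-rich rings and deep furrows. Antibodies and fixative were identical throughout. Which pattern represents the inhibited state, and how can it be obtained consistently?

**Explanation:** The wide belt is the expected arrested pattern. Suspect that the slower coverslips received enough light to resume cytokinesis. The label "photostable" encourages leisurely inspection, but 5–7 minutes beneath powerful white fiber-optic lamps can restore constriction in drug-containing medium, sometimes through to full division. Adjusting the stain cannot correct something that happened before fixation.

**To obtain uniform arrest:**

1. Prepare 100 µM inhibitor by adding stock to rapidly vortexing calcium-free seawater. Half that concentration lets considerable furrowing through.
2. Transfer embryos into it roughly an hour ahead of first cleavage, at 10–15°C.
3. Cover the culture and keep it away from illuminated stages. This is the most important change.
4. Judge progress from siblings in solvent alone. If you must inspect treated embryos, remove 200–300 µL, look quickly with the transmitted lamp turned low, and throw that portion away.
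5. Accept mild elongation or equatorial flattening some 20–30 minutes after control cleavage. Nuclear cycles carry on slowly, so do not hold embryos indefinitely.
6. Settle and fix previously unexposed embryos in subdued light.

**To confirm the cause:**

1. At 140–160 minutes after fertilization, with controls divided, take two small samples and photograph them dimly.
2. Shield one. Aim four guides from two illuminators at the other, at full power for 5–7 minutes, without replacing the medium.
3. Measure both temperatures and keep them matched.
4. Photograph again, tally furrows and completed divisions separately, and fix both samples.
5. Stain them together. Compact rings in the lit sample and wide belts in the shielded one point to illumination.

**Caution:** The effect has only been described qualitatively in this species. The active wavelengths are unknown, and heat may play a part. Vary the exposure at your usual lamp distance and volume to learn how much handling time you have.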